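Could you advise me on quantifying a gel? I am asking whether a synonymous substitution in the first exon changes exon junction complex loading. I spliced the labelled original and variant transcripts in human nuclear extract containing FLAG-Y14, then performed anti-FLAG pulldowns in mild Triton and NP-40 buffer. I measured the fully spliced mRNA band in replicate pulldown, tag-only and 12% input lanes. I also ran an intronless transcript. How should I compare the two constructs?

Use the measurements you have and compare background-corrected recovery of the spliced mRNA. For each replicate, subtract the tag-only band from the Y14 band, divide by the spliced band in the input lane, and multiply by 0.12. Then divide the variant's recovery by the original's and report that ratio with its spread across replicates. Using spliced input as the denominator matters most, because it keeps a change in splicing efficiency from looking like a change in loading.

Mild buffer becomes misleading when eIF4A3 is the bait and the RNA is held in stalled splicing complexes. That protein can be present before it clamps, so such experiments need 1% Empigen BB to remove loose association while preserving deposited complexes.

You are measuring finished mRNA recovered through Y14, so that source of signal does not apply. Your buffer is appropriate, and neither a harsher repeat nor crosslinking is called for. Make the routine checks that the intronless RNA is near background and the bands are unsaturated, then read a reproducible difference as altered loading.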